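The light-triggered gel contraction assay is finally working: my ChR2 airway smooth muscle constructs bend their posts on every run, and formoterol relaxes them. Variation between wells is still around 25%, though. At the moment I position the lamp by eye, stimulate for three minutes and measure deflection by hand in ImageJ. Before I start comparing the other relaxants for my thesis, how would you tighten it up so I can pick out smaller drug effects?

Fix the lamp first, since positioning by eye probably gives each well a different dose. Mount it rigidly, add a plate stop, and check with a power meter that the wells are within about 5 to 10% of each other. If the beam is uneven, move each well to the same spot. Then run a light-response curve and work at about 80% of maximum, because maximal contraction can mask weak relaxants. If any of yours act through L-type calcium channels, you may need much dimmer light, since calcium entering through ChR2 can apparently bypass them. That may not hold in airway cells, so repeat the curve with 1 µM nifedipine and stay below any intensity where its block starts to fade.

The other big gain is making each construct its own control. Record two or three baseline contractions ten minutes apart, add drug, and express the next response as a percentage of baseline, which cancels most differences in cell number and post stiffness. If contraction plateaus within a minute, shorten the stimulus to limit rundown, and hold everything at 37 °C.

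Replace hand measurement with TrackMate or template matching in Fiji, averaging over a fixed plateau window. Try it on your existing images to see how much scatter was measurement. Exclude constructs that have slipped along the posts, since attachment height strongly affects deflection.

Randomize treatments across wells, with vehicle and formoterol on every plate, and use at least three independent casts. Run a vehicle-only plate first to size the study: at 10% variation, about eight constructs per group will detect a 15% difference, compared with about 45 now.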